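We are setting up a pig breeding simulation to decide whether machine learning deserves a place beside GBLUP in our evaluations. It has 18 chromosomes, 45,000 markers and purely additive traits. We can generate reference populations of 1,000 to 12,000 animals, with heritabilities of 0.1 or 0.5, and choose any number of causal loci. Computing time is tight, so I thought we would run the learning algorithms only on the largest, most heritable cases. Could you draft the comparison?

In an additive trait with few QTL, genetic variance is very unevenly shared, because each locus contributes 2p(1−p)a² for allele frequency p and effect a. Trees can home in on the biggest contributors, while GBLUP treats all markers alike beforehand. At about 50 QTL, a tuned random forest can therefore come out ahead, particularly with 1,000–2,000 animals and a heritability of 0.1. Your shortcut would drop precisely those cases, which are also cheap to run.

1. Make QTL number the main factor, using 50, 100 and 5,000. It largely settles the ranking, since forest accuracy declines as loci are added and GBLUP's stays nearly flat.
2. Cross it with 1,000, 2,000 and 12,000 reference pigs and both heritabilities. Nest the smaller QTL and animal sets inside the larger ones.
3. Reserve a replicate for tuning. Then fit every model to the same 20 other replicates and predict a later generation.
4. Measure accuracy as the correlation with true breeding value. For each scenario, report the mean paired difference from GBLUP and its standard error, which is the standard deviation of the differences divided by √20.
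5. Regress true values on predictions. GBLUP should give a slope near one, while forests usually exceed one because their predictions are compressed.

Expect a modest forest win at 50 QTL, little or no advantage at 100, and a GBLUP win at 5,000. Residual neural networks become contenders with 50–100 QTL and at least 10,000 animals. Support vector regression tends to trail GBLUP slightly, so cut it first.

A forest may be more accurate in candidates than in training pigs, because it fits the training noise. Retraining on true breeding values should reverse that.

These boundaries rest on one simulation design, so vary your marker panel and effect distribution if time permits. Include Bayesian variable selection before calling any model the best.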